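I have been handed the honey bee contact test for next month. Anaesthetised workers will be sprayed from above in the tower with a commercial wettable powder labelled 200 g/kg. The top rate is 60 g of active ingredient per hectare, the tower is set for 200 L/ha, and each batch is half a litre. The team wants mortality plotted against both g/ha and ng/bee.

My whole dose axis would hang on that 200 g/kg. If the powder were a fifth understrength, every dose would be a fifth low, and my tower calibration would still look perfect. So I will book validated chromatography first, on three representative portions against a certified standard, and check recovery and agreement.

For the top rate I then need 1000 × 60 × 0.5 ÷ (200 × C) grams, where C is the assayed content in g/kg.

Powder can settle, so I also want each stirred suspension sampled at loading and analysed. I will promptly weigh sprayed discs at the start, middle and end, taking 1 µL/cm² as 100 L/ha. Measured g/L times measured L/ha gives the rate I plot, and I must check that the top one reaches 60.

For ng/bee, I will multiply that rate by 10 and by 1.05 cm², the average apparent exposed area for workers sprayed this way. That area is approximate and varies among products, so I will freeze extra bees straight after spraying for residue analysis.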